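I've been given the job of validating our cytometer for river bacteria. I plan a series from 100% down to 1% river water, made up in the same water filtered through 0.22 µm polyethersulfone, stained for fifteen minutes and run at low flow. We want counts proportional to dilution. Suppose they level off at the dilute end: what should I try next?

Before adjusting the instrument, I notice that my zero depends on a capture step working for every cell. Such steps miss the members least suited to being caught. In long migration assays, weakly attached cells drop from the counting membrane and turn up in the well beneath.

My well beneath is the diluent. Small bacteria arriving there would put a floor under the counts, and I might blame a sound cytometer.

Coastal seawater commonly sends about a tenth of its prokaryotes through 0.22 µm, 9-15% for this material, and they are a smaller, taxonomically different set. For a river that is only a suspicion, but 10% passage would make my 1% mixture read about 11%.

I'll count the diluent alone against a stained, cell-free blank, and divide its cell count by the whole-water count to get f. For river-water fraction D, counts should then follow N × [D + (1 − D) × f], where N is the undiluted count. If they do, I'll try 0.1 µm diluent and recount it before repeating the series.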